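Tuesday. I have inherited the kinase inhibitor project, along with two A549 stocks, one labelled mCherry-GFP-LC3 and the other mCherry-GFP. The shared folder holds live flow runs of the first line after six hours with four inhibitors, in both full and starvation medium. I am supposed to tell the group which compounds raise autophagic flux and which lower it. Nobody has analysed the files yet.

Most people would start by dividing green by red, and I nearly did. But that assumes red stays put, when lysosomes are digesting it. An inducer can lower both colours, an inhibitor can raise both, and either could look inactive after division.

I need two answers per compound, then. Green loss tells me about autolysosome formation, and red loss tells me about degradation. I also need to know what each drug does to fluorescence without LC3 involved, so I will thaw the second stock and rerun the lines side by side.

For each colour, I will take the drug median over the same-plate vehicle median and call it F. My score is 1 − F(with LC3)/F(without LC3), with negative numbers meaning inhibition. Fed and starved wells each get their own vehicle, since effects can reverse.

Other groups' experience is uneven, so today I will check whether red actually moves in the old files. The rerun will include bafilomycin, which should largely stop both losses, and I want three independent repeats before calling anything.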